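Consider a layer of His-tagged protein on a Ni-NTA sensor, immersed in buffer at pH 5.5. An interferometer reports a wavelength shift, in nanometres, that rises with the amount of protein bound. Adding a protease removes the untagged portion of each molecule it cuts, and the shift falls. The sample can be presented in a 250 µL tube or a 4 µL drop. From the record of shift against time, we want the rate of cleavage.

Signal S falls through cutting and tag release, and recovers through rebinding:

−dS/dt = cleavage + release − rebinding.

Acid promotes release. A tube dilutes the released protein, so rebinding is slight and the slope overstates cleavage. In a drop, sixtyfold smaller, net leaching essentially stops, presumably because the last two terms cancel. Tagless fragments cannot rebind, leaving −dS/dt ≈ cleavage.

Therefore, remove excess substrate in a tube for 60 seconds, wash in a fresh drop for 30 seconds, and replace it with a protease drop. Expect a level baseline. Rebinding remains unproven, so confirm flatness with buffer alone.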